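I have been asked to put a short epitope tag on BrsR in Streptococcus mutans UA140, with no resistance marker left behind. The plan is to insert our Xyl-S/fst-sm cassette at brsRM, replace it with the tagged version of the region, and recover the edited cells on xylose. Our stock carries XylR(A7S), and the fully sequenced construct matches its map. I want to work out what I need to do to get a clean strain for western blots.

The A7S allele makes me stop for a moment, because I know where it causes trouble. At spxB in S. gordonii DL1 it gives essentially no selection, whereas XylR(A7T) cuts colony counts about a thousandfold. In S. sanguinis SK36 it is also the weaker version at that site. If I were taking this cassette into either species, I would switch to A7T, and in an unfamiliar strain or locus I would measure selection before trying a replacement.

But my job is at brsRM in UA140. Both sequence-verified versions select strongly there, as they do in UA159, CL1 and JF243. Comparing alleles would not change my choice, so I can follow the ordinary procedure.

1. I will join the cassette to the upstream and downstream flanks of the target, transform UA140, and select for the cassette's antibiotic resistance on plates without xylose.

2. I will purify a transformant, check both junctions by PCR, and sequence the whole inserted cassette, since it can acquire mutations along the way. Then I will freeze that intermediate.

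3. I will assemble the tagged region with the same flanks, making sure that the tag is in frame, and transform it into the intermediate. A second aliquot of cells will get no DNA.

4. After outgrowth without xylose, I will plate dilutions of both aliquots on 1% (wt/vol) xylose. Cells that keep a working cassette will stop growing, and the no-DNA plates will show the background.

5. I will restreak several colonies, confirm that they have lost the antibiotic resistance, and amplify and sequence the edited region.

6. I will freeze a confirmed clone and use it for the blots, with untagged UA140 as the negative control.

The A7S stock suits this job. I will order the primers and build with it.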